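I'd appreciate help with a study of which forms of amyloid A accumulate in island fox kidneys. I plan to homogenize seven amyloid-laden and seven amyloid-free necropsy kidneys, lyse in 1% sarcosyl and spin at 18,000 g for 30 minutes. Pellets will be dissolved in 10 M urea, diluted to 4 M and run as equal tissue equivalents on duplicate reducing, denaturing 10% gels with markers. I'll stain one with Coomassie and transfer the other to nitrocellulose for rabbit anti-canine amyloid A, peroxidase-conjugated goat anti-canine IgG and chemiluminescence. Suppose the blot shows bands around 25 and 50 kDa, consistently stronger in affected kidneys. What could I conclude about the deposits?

An indirect western blot relies on the secondary antibody recognising the primary and nothing in the sample. Here the primary is rabbit IgG, but the secondary targets canine IgG. It should bind the primary poorly while readily recognising IgG from foxes, which are close relatives of dogs. Reduced IgG separates into heavy chains near 50 kDa and light chains near 25 kDa, exactly the bands described.

Chemiluminescence needs only a little IgG to remain in the pellet, which is likely with an unwashed kidney preparation. Amyloid-laden kidneys leak and trap plasma proteins and should give bulkier pellets, so equal tissue equivalents could easily contain more IgG. Amyloid A oligomers surviving urea and SDS are possible, but this secondary would scarcely detect them.

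The gel also assumes a larger target. Serum amyloid A is roughly 12 to 14 kDa and its deposited fragments are often smaller, so on a conventional 10% Tris-glycine gel they would run at or near the dye front, unresolved or lost.

The bands most likely represent fox IgG heavy and light chains. They establish neither which forms of amyloid A accumulate nor that the deposits are immunoglobulin-derived. The blot should be repeated with anti-rabbit IgG cross-adsorbed against dog IgG, using a Tris-tricine or roughly 15% gel and a 0.2 µm membrane. Strips without primary should be run for both secondaries, and the original secondary alone will probably reproduce both bands. Mass spectrometry of the low-mass Coomassie bands could then identify the deposited forms.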